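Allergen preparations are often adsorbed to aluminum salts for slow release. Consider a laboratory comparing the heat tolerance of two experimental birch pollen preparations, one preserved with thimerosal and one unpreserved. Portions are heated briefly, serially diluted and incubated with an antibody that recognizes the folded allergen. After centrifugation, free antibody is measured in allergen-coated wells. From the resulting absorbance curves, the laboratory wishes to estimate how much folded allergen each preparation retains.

Pair every heated preparation with an unheated portion of exactly the same composition, including its preservative. Store this control at 4 °C and assay the pair together at identical dilutions. Fit the control to

A = bottom + (top − bottom)/(1 + (x/EC50)^slope),

where A is absorbance and x is nominal allergen concentration. For its heated partner, estimate only EC50 and keep the other parameters unchanged. The percentage still folded is 100 × control EC50/heated EC50.

Using the unpreserved preparation to calibrate everything assumes that only allergen influences the signal. Thimerosal, however, remains in the supernatant and enters the wells. It can lower the upper plateau and modify the slope, possibly by damaging the coating or antibody. Since weak signal is interpreted as abundant allergen, deterioration could be masked. Expressing results relative to their initial values does not reliably correct a difference in shape.

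The effect has not been established for pollen allergens. Inspect freely fitted curves of both unheated preparations, and share a standard only if they coincide. Pairing measures the loss caused by heating and will not reveal immediate preservative damage.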